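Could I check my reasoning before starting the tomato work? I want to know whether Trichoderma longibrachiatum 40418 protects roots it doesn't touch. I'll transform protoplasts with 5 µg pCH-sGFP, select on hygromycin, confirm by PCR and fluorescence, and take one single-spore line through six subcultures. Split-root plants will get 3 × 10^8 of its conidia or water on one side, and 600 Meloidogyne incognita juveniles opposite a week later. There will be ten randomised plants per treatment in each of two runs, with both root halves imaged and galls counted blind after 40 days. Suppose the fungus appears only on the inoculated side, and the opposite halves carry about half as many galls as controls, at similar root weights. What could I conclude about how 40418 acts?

The natural reading is that 40418 protects distant roots through the plant, since the fungus and nematodes are in separate compartments.

What would undo that? The fungus could cross over and attack the nematodes directly, but you're imaging both halves, and colonisation heavy enough to halve galling would be hard to miss with a line that still fluoresces on the inoculated side. Fewer galls could reflect less root to infect, but the weights are similar. I also wonder about using a single transformant. An insertion could weaken a strain, but it is very unlikely to create systemic protection that the parent lacks, so that would mainly trouble a negative result. Randomisation, blind counts and two runs make bias or chance a poor explanation for a consistent halving.

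So your reasoning holds. You could conclude that 40418 reduces galling by about half in roots it doesn't touch, through a systemic, plant-mediated effect consistent with induced resistance, with the signalling pathway still to be identified.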